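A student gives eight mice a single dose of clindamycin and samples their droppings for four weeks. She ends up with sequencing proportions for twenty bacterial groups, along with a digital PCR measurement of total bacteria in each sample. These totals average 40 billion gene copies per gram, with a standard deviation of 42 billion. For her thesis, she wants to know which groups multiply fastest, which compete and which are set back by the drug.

Data like hers arise because sequencing reports each group's share of the reads, whatever the community's size. An antibiotic can shrink that community enormously, which only the separate total reveals.

**Question 1. Which estimates should she doubt if she models proportions alone?**

She should doubt the growth rates. The variance of her mean-scaled load is (42/40)², or about 1.1, and anything near or above 1 is a warning. The tempting answer is interactions, since load multiplies no other term in the log-ratio Lotka-Volterra equation. Nevertheless, interactions tend to match an absolute fit fairly well and drug effects match best, whereas growth may not match at all. One unproven explanation is that the intercept, which represents growth, soaks up the ignored load.

**Question 2. How can she examine this in her own mice?**

She smooths each proportion to (p + 0.001)/(1 + 20 × 0.001) and multiplies by scaled load to get abundances. Her reference is the never-absent group with the smallest variance in Δlog p/Δt.

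Next she regresses daily log-ratio changes on the preceding proportions and drug exposure, and daily log-abundance changes on the preceding abundances and exposure. Ridge keeps the fits comparable, whereas elastic net might discard different terms. She tunes a penalty for each parameter class by holding out complete animals.

Finally, she subtracts the reference's parameters from the absolute results and correlates growth, interactions and drug effects separately. To interpret drug effects, she subtracts that of the group most stable under clindamycin.

**Question 3. What can her thesis claim?**

She can claim predictive value if held-out forecasts outperform a no-change baseline, although that would not rescue her growth rates. She can present strong drug effects and interactions as differences from the reference, but cannot infer true extinction or colonization. Evidence for the variance guideline is limited, so she should show her own correlations, remembering that agreement does not prove biological accuracy.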